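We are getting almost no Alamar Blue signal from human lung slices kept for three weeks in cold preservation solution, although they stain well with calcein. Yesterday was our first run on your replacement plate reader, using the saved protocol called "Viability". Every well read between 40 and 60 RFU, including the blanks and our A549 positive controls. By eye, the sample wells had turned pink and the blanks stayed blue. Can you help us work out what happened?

This looks like a reader problem, most likely the settings in "Viability". Pink wells mean your slices reduced the dye, and A549 controls reading the same as blanks mean the instrument missed the signal. I can't see the saved protocol, so check these in order:

1. Confirm fluorescence mode with excitation near 560 nm and emission near 590 nm, with the matching filters installed if needed. The protocol may have been written for calcein, at about 485/520 nm.
2. Set the gain automatically on your pinkest well, since a low fixed gain can flatten everything.
3. Select top reading, the correct plate type and wells, and automatic focal height.

Test with one pink well and one blue blank, which should differ severalfold. If they still match, try another reader and request a service check of the lamp and optics. You can also measure absorbance at 570 and 600 nm.

If you kept yesterday's plate, transfer 100 µL from each well to a black plate and reread it. Treat the result as qualitative if tissue or cells stayed in the dye, since reduction will have continued.

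Keep the slices, as the color change and calcein both indicate living tissue. Repeat with fresh reagent to quantify their activity, and remember that raw RFU won't be comparable with your old reader's.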